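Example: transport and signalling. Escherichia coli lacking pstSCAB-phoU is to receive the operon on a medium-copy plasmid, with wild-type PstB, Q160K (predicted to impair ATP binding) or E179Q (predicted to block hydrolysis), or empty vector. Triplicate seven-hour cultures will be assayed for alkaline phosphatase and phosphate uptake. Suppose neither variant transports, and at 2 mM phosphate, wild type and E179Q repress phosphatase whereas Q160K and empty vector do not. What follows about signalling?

The telling detail is that E179Q represses phosphatase while empty vector does not. A substitution could destabilize PstB and thereby abolish uptake, but missing protein would leave phosphatase high. Enough E179Q must therefore be present and assembled to signal. Repression consequently does not require measurable phosphate transport through Pst, so signalling and transport are separable.

This fits a model in which the ATP-bound transporter, acting through PhoU and PhoR, keeps PhoB inactive. Q160K is consistent with that model, although its null-like behaviour would need a membrane immunoblot before being attributed specifically to ATP binding. The central conclusion rests on E179Q and holds whichever way that blot turns out.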